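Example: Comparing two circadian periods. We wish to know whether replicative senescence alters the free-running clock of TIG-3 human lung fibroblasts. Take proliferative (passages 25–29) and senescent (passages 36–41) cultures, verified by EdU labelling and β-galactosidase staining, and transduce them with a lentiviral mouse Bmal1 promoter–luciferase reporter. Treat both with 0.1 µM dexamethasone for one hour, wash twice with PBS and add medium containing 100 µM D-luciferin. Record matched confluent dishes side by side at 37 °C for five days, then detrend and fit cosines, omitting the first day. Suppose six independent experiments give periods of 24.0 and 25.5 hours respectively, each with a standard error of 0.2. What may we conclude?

Following the signal from its source, we begin with reporter delivery. Lentivirus transduces nondividing cells, so senescent cells will contribute light, and copy number mainly affects brightness. Any remaining young-like cells would tend to shrink the difference.

Next comes dexamethasone, to which senescent cells might respond differently. That could change their starting phase or synchrony, but the drug is washed out and you discard the first day. To mimic your result, a lingering effect would have to add 1.5 hours of delay every cycle, roughly six hours across the fitted window. A one-hour pulse is unlikely to do that.

Transcription then becomes light through luciferase, whose turnover and ATP supply may differ with senescence. Steady differences there alter amplitude and lag while preserving peak spacing, and detrending removes slow baseline drift.

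You may conclude that replicative senescence lengthens the free-running period of TIG-3 cells under these conditions by about 1.5 hours, or 6%. Treating the estimates as independent gives a standard error of 0.28 hours and a 95% interval of roughly 0.9 to 2.1 hours. The mechanism, and whether this holds in ageing tissue, remain separate questions.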